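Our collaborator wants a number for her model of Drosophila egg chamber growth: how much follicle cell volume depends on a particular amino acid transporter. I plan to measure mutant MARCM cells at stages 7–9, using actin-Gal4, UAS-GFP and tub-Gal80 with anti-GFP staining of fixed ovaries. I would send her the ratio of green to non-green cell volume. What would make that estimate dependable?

First establish whether follicle cells at those stages turn green without FLP. One set of stocks with your driver and repressor shows apparently leaky GFP beginning at stage 6. Counting normal cells as mutant would push your ratio toward one and understate the transporter's role in the model.

Use flies differing only in FLP, with matching Gal80 copies, heat shock, temperature, gentle dissection, staining and microscope settings. Calculate the ratio wherever they remain dark and experimental flies show clones.

Why would cells leak? Actin-Gal4 might outgrow Gal80's capacity to repress it, or Gal80 expression might decline or become uneven. Neither explanation is established. Your control reveals whether and when your stocks leak, without revealing why, and the plan is the same under either explanation.

Where controls are green, switch to loss of ubi-nuclear RFP. Dissect gently with needles and pipette only fixed tissue, using 1000 µl tips, since damage produces false clones. Check for twin spots, and screen for condensed DNA with diffuse nuclear signal, residual RFP and dimmed nurse cells. Send her ratios only from these screened clones or from stages with dark controls.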